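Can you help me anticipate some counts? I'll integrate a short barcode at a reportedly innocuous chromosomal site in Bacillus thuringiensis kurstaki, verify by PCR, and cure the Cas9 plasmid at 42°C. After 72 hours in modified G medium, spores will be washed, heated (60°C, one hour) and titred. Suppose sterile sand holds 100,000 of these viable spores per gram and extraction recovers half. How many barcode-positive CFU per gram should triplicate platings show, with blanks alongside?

The count depends on how many viable spores you recover and whether their colonies still carry the tag. Could the barcode handicap the strain or be lost along the way? A short insert at an innocuous site is unlikely to cost much, and any reduction in growth or sporulation would just give you a smaller spore harvest. Your 100,000 per gram refers to viable spores titred after washing and heating, so they have already sporulated and are able to form colonies.

Loss is also very unlikely. The barcode is copied with the chromosome, needs neither selection nor the cured plasmid, and passes through sporulation and germination like the neighbouring DNA. Essentially every colony should be positive.

That leaves the 50% recovery. If you extract 1 g into 10 mL and plate 0.1 mL of a tenfold dilution, you should see about 50 colonies per plate, with counting scatter of roughly seven either way. Expect the triplicates to average about 50,000 barcode-positive CFU per gram, with none on the blanks.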